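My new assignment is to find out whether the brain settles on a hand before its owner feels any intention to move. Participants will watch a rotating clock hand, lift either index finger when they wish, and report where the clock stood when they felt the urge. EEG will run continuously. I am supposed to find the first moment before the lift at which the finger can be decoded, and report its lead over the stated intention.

The lift is self-timed, yet it defines zero for every epoch. That forces the classes apart at zero, and their separation reaches backward for as long as the signal remembers its state. A slow random walk that cannot forecast its outcome shows an early onset under this treatment. My "lead over intention" could therefore reflect signal memory, although real accumulation or a predictive bias could also produce it.

Before subtracting anything, I should take windows at fixed intervals through the whole EEG, use only past samples, and decode the next finger on held-out blocks. I must not sort or filter them by distance from the lift, since that restores the alignment. Then I'll compare the score with a no-signal baseline and the lift-locked curve.

Is this certain to catch real prediction? No. Information calculated without reference to the action correctly comes out as zero for the walk, but the approach's sensitivity in actual recordings is unknown, so a failure won't prove absence.

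I'll claim prediction if the regular windows beat baseline. If only lift-locked decoding works, I'll report classification and drop the claim that a decision precedes awareness.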